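Empty nanodisks, little patches of lipid belted with protein, can make cultured mouse blood progenitors more numerous. The reason is unknown. When the disks carry a signalling protein, a comparison with plain buffer assigns all the extra growth to that protein, including the share that the packaging supplies.

Prime editing has a similar trap. Directing the editor's DNA-nicking component to a reporter gene can lower protein output without writing an edit, by an unexplained route. An untargeted control misses this and flatters the editor. A fair control, in either field, preserves everything except the property in question.

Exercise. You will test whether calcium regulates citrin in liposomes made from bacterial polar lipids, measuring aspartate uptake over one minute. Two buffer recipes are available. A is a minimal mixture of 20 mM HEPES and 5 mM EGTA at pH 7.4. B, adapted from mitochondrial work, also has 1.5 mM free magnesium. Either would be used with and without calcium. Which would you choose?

Solution. Ask whether each baseline lacks only the specific signal or a whole class of material, because in the latter case ordinary physical effects will pass for specific ones. In A, calcium is the only divalent cation offered to negatively charged lipids. Its support of the membrane is the equivalent of the packaging or the nick, and could make an unregulated carrier appear wholly calcium-dependent.

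Choose B. In low salt, calcium removal without replacement can abolish uptake, probably by destabilising the vesicles, whereas magnesium keeps citrin working. Include about 3 mM MgCl₂ with the EGTA during reconstitution, and match free magnesium at about 1.5 mM in both assays. About 6 mM total CaCl₂ gives 1 mM free, after which the pH needs readjusting. Because magnesium is a different ion and not an inactive calcium, also test the transport domain alone. Any response it shares is independent of the sensor.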